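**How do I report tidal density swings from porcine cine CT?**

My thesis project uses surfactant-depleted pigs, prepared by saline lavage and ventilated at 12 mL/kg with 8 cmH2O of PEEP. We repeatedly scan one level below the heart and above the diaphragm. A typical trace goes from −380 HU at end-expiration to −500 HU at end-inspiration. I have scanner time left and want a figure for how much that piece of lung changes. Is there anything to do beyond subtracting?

**Best answer**

Find out how density varies immediately cranial and caudal to your slice, because that determines which way the subtraction is biased. Breathing in shifts the lung caudally, replacing some of your original piece with tissue from nearer the hila. People often assume this is better aerated, but at your level in pigs it is usually denser, by about 3 HU for each millimetre. Your 120 HU fall is therefore likely to be an underestimate.

To get the gradient, scan three adjoining slices at the same time during uninterrupted ventilation. Pausing the ventilator gives the lung time to recruit and may distort the answer. Leave big vessels and bronchi out of every outline in the same way, then regress the inspiratory means on slice position. The slope g is positive if the cranial side is denser.

You also need d, the mean distance your slice moves caudally. Take volume scans at both ends of the breath, register expiration to inspiration deformably, and make sure the anatomy lines up. Expect a few millimetres. Redo this for any other PEEP, and inspect bands from ventral to dorsal, since lavaged lungs shift most in their middle third.

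Now apply tissue change = observed change − g × d, where change means inspiration minus expiration. With illustrative values of 3 HU/mm and 4.5 mm, you get −120 − 13.5 = −133.5 HU.

Verify the adjustment by measuring your volume scans twice, once following the tissue and once holding the plane fixed. Please don't skip this, as the formula has no direct validation and results elsewhere are mixed. The gradient may be absent in other preparations, such as oleic-acid injury.

If the extra scans prove impossible, report 120 HU as a probably conservative fixed-plane fall. Don't borrow a correction from whole-lung breath-hold means, which mix in regional and breath-hold effects.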